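Faced with a faint line on a rapid test, most people would add detector antibody. If detector and capture antibodies recognise the same site, this can make matters worse, probably because the detector leaves too few sites free for capture. So a weak result can mean that something essential is busy elsewhere, and we should ask what is occupying it.

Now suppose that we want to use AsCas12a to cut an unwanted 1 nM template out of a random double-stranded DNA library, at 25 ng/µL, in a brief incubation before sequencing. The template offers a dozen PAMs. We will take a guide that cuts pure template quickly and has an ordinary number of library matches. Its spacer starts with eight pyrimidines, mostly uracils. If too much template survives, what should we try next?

Again, two kinds of binder want one partner. The enzyme corresponds to the sites on the strip's target, and library molecules bearing a PAM and a seed match correspond to the surplus detector. They hold up the search, so cutting falls behind its pace on pure template, and we might blame a bad enzyme batch. We can't titrate this competitor away, because the library is what we want to keep.

Hunting for fewer matches will gain little, since all seeds have the same expected number in random DNA. Their delays nevertheless differ severalfold. We know the trend, though we lack a proven explanation: uracil-rich seeds tend to suffer most, and purine-rich, low-GC seeds least. So return to those dozen sites, read the first eight bases of each guide, and shortlist those with five or more purines and little GC. Run triplicate cutting time courses with and without library, and keep the guide that removes half the template soonest in the library.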